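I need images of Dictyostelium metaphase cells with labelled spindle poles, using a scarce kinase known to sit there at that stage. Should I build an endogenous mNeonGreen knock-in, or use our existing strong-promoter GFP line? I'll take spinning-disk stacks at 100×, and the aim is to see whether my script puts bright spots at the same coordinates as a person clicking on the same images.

Best answer: An overproduced regulator does invite caution, because excess can conceal normal behaviour. Damaged plant immune receptors, for instance, can seem functional when overexpressed, possibly because quantity makes up for the defect.

At the centrosome, overexpression can make a visitor look permanent, and a cross-reacting antibody might falsely agree. That is why native timing calls for a filmed knock-in. But the error only matters if you infer something about the native protein.

You are comparing a script with a person on identical pixels. The fusion may well linger beyond its proper time, and that cannot change whether they agree about a spot's position. Use the existing GFP line. Collect your metaphase stacks, mark the poles by hand, run the script, and report the distances between paired coordinates.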